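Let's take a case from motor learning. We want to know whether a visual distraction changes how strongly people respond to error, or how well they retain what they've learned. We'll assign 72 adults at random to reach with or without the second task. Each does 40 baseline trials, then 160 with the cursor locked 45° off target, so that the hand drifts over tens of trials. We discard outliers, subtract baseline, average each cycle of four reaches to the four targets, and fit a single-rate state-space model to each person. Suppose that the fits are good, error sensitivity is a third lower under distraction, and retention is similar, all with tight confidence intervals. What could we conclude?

The obvious reading is that distraction weakens the correction made in response to error while leaving retention much the same. The model separates these because they shape the curve differently. With a locked cursor, the error never changes, so sensitivity sets the size of each push, while retention determines how quickly the curve bends towards its plateau.

We might hesitate over having averaged four reaches at a time, when learning happens after every reach. Averaging would matter if most of the change took place within one or two cycles, because we would then lose the bend that lets us tell the parameters apart. Here the hand drifts over tens of trials, and we have 40 cycles with which to describe the rise and plateau. Moreover, under a constant error this model produces an exponential approach to a limit, and averaging successive blocks of four gives another exponential with the same limit and the same underlying time constant.

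What changes is mainly the unit. A retention of 0.98 per trial, for example, becomes about 0.92 per cycle, and the fitted sensitivity describes the learning accumulated over a cycle. Since both groups are averaged in the same way and have similar retention, the conversion is nearly the same for both, and it cannot create a difference of one third. Each cycle also contains every target once, which helpfully evens out biases specific to direction.

We can therefore keep the original reading. Given random assignment, good fits and tight intervals, we conclude that the second task reduces error sensitivity by about a third, with no appreciable change in retention from cycle to cycle. The distracted group should approach its plateau over a similar time, but with a hand angle about two thirds as large.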